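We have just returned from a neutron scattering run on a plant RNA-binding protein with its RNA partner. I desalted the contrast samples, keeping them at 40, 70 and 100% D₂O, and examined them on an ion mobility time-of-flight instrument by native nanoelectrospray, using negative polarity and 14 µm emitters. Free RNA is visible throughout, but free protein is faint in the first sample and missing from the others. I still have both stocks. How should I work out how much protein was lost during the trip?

You may have lost none. D₂O can itself remove nearly all of a protein's negative-ion signal, while RNA, neutral polysaccharides and extremely acidic proteins are largely spared. The likely reason is that sodium adducts scatter the intensity over many weak peaks. This happens during ionization, ahead of the mobility cell, and desalting does not rule it out.

1. Make a fresh mixture in H₂O, which is your most important sample. Prepare matching ones in about 10, 25, 50 and 90% D₂O, plus your three contrasts. Keep concentrations and emitter openings identical.
2. Acquire positive and negative spectra from the same emitter without retuning. Replicate every condition.
3. For protein and RNA separately, in each polarity, take the most intense peak and divide its H₂O signal-to-noise by its D₂O signal-to-noise. Isotope broadening may cost about half, whereas suppression can cost tenfold or more.
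4. Count the sodium adducts. They lie about 22/z apart, or 21/z where sodium displaces deuterium. Growing adduction with a much steeper negative-mode decline points to the solvent. Adding NaCl to an H₂O sample is no substitute for this comparison.
5. Attempt a rescue with emitters of about 1 µm. Also try ammonium acetate and in-source activation at around 100 V, adjusted for your instrument. Expect only some signal back. Activation can unfold or split the complex, so keep those runs out of your mobility analysis.
6. Establish what is present from both solvents and both polarities. Measure actual amounts in the returned samples independently, for example by quantitative NMR, since H₂O spectra can underrepresent RNA.
7. If you need to expose RNA masked by protein, deliberately use negative mode, about 90% D₂O, wide emitters and no ammonium salt.

Support for this comes from a handful of analytes, mostly unbuffered, and the droplet mechanism is unresolved. Your fresh series will show whether it applies here. Expect milder effects with ammonium buffers or fine tips, and never use these rough magnitudes to correct intensities.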